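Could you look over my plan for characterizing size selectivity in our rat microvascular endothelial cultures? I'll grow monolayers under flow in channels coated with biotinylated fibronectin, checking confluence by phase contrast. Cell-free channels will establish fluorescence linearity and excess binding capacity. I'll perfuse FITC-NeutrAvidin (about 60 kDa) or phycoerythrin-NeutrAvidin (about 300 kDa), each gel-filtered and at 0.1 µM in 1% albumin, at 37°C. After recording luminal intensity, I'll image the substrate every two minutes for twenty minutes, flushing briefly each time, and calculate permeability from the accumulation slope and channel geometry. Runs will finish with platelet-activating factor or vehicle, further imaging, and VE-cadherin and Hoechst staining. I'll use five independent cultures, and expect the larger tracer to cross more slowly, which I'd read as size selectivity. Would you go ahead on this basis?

A tracer molecule in this assay travels along the channel, diffuses through an opening in the monolayer and is captured by biotin underneath. Capture is effectively irreversible, so flushing should not remove it and backflow should be negligible. Saturation and nonlinear fluorescence are covered by the cell-free channels, gel filtration removes free dye and aggregates, and normalizing to luminal intensity accounts for the different brightness of the labels.

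The cells, meanwhile, experience repeated flushes, which could disturb junctions if the shear changed sharply. However, they are already adapted to flow and remain warm and in albumin, and developing damage should appear as upward curvature in accumulation or disrupted VE-cadherin in vehicle runs. Platelet-activating factor comes after the baseline measurement and cannot affect it.

The more serious difficulty lies in the crossing itself. Even in a gap far wider than either protein, the larger tracer moves more slowly because it diffuses more slowly in water. A fivefold mass difference implies, as a rough estimate for compact proteins, a 1.7-fold difference in diffusion coefficient, and the conjugate's shape could increase that. A monolayer leaking entirely through large holes, including ones missed by phase contrast, would therefore give the expected result without sieving either molecule. The cell-free channels do not directly supply the correction, because capture there depends on flow delivery as well as diffusion.

There is consequently a high risk of mistaking ordinary diffusion for size selectivity, and the experiment should proceed with one change to the analysis. Divide each permeability by that tracer's free diffusion coefficient at 37°C, obtained from its hydrodynamic radius on a calibrated gel-filtration column, and claim selectivity only if the corrected value is clearly lower for the larger tracer. If platelet-activating factor opens wide gaps, the corrected values should converge, which would support that reading. It is very likely that the larger tracer will cross more slowly, but only the excess slowing indicates a selective barrier.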